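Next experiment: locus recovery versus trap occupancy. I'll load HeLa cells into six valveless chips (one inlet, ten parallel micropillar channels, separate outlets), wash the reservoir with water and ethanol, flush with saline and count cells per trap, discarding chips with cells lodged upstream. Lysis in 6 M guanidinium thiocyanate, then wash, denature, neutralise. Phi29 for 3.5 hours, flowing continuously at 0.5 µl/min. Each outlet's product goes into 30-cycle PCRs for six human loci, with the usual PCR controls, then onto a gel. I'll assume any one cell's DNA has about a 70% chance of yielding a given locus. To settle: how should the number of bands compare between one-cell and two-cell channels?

Two-cell channels should average about 5.5 bands out of six, against 4.2 for one-cell channels.

With two independent templates, a locus drops out only if both fail, so recovery rises from 70% to 1 − 0.3² = 91%. If loci also behave independently, all six bands should appear in roughly 57% of two-cell channels and 12% of one-cell channels.

Stray DNA from the shared inlet could flatten that difference, but it would need to approach a genome's worth per channel. Washing the reservoir and rejecting chips with upstream cells makes that unlikely. Individual channels will overlap in band count, so I'll compare averages by occupancy across the chips.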